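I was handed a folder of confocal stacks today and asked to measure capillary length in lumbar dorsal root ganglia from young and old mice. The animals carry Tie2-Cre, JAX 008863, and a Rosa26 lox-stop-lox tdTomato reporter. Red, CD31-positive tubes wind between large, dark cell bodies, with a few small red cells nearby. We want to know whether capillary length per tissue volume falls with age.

The driver is Tie2-Cre, which leaves dorsal root ganglion neurons unlabeled. That matters in this tissue, because constitutive Cdh5-Cre, JAX 033055, recombines in nearly all of them, as well as in nodose neurons, while sparing sympathetic stellate neurons. Its promoter is probably active briefly in the embryonic sensory lineage, leaving a permanent mark. With that strain I would expect bright cell bodies and would worry about tracing axons as capillaries.

These mice do not carry that driver, and the dark cell bodies fit their genotype. I can read the red tubes as vessels and use our usual analysis. The scattered small cells are probably macrophages or other blood-derived cells, which Tie2-Cre also marks, and our normal selection for CD31-positive tubes will exclude them.

I will code the files to hide age, outline each ganglion, segment the tubes and reduce them to centerlines. Then I will divide total centerline length by sampled volume, average the stacks within each mouse, and compare the age groups with the mouse as the replicate.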